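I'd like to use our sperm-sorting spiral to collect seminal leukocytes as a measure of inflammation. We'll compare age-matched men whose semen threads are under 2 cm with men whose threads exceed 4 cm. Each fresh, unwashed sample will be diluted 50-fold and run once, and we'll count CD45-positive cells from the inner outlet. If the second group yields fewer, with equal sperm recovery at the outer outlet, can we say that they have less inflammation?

Your groups differ in a physical property of the fluid, and your measurement depends on how cells move through that fluid. Whenever collection efficiency varies with the grouping variable, it can pass for a biological difference. A control particle won't expose this unless it responds to the fluid as your target does.

Sperm are your control, and they keep their position in viscous semen. Leukocyte-sized beads don't: even after 50-fold dilution, most can leave by the sperm outlet on the first pass. The likely, though unproven, reason is that gel persists and builds up at the inner wall. Real leukocytes need checking, but if they behave similarly you will undercount the second group severely, and could report less inflammation in men who have more.

So that result wouldn't support your conclusion. In viscous samples, the first pass or two serve mainly to condition the fluid, and large particles are sorted properly only afterwards. Give both groups four passes at the flow rate set with washed cells, feeding the outer output back each time. If each pass halves the volume, starting from 50 mL leaves about 3 mL, which must exceed your dead volume. Since you want the leukocytes, save and count every inner fraction, and count those remaining in the final outer fraction. Compare the total with a direct CD45 count on an unsorted aliquot before interpreting any group difference.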